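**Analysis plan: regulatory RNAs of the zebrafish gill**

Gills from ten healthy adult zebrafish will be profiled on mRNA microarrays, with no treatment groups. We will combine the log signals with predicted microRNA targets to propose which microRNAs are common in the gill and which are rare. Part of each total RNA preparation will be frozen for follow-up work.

We will shortlist microRNA families whose expressed TargetScan targets lie below the background of all expressed predicted targets. Lowered targets mark more abundant microRNAs on average in mouse and human tissue arrays, heart excepted.

Raised targets will not earn a family the label "rare". In mouse tissues, such microRNAs are not detectably scarcer than those with unshifted targets. Neither pattern is established in fish, but if gill behaves likewise, that label would mislead us. We will therefore classify important candidates, common or rare, by RT-PCR on the frozen RNA.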